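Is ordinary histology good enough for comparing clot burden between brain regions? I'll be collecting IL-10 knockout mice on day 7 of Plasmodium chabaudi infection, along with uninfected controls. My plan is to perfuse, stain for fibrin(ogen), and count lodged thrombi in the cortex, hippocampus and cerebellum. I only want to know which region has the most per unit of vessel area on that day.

Yes, it is. Sections become a problem in this model when you ask when clotting starts. Around day 3 the coagula are brief and mobile, and perfused tissue gives no clear answer, so that question calls for imaging living mice.

You are counting lodged thrombi on day 7. By then many are stationary, some plug vessels, and perfused sections detect them. Sections also reach all three of your regions, whereas two-photon stacks through a thinned skull cover only 50–200 µm near the surface.

Keep the perfusion volume and rate the same for every animal. Take sections at regular intervals through each region, and stain infected and control tissue together, adding a vessel marker such as CD31. Have the slides coded, count the fibrin(ogen)-positive deposits inside vessels, and divide by the vessel area examined. Use the uninfected brains to establish background in each region, and treat the mouse as your unit of replication when comparing regions.

Stick with your perfused sections and run the day 7 comparison.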